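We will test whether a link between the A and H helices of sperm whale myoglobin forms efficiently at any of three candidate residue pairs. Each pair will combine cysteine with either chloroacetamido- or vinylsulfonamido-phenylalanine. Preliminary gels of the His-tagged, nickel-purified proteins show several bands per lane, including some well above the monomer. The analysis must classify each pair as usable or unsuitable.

Such bands arise when chains close internally, stay open or join one another. Tagging with nickel purification can promote joining even at usable pairs, so the preliminary gels will not determine classification.

We will re-express every variant without its tag, perform cation exchange at pH 6.0, and keep the full-length pool at pH 8.5 overnight. Classification will then use the fast-migrating stapled band as a fraction of all myoglobin in the lane. The tag explanation remains tentative, so the earlier samples and unstapled parent will run on the same gel.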